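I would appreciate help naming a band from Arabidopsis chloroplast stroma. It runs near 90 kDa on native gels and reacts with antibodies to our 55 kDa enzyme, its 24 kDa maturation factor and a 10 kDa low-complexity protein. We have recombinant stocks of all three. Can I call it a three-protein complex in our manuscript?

The sum alone cannot justify that name. Your smallest protein may be disordered, which could send its complexes far higher while its own oligomers land at 90 kDa.

Run each stock alone in a dilution series. Prepare and verify the pairs and the trio, keep them cold, and load them beside stroma. Blot from top to bottom for every component.

If enzyme plus maturation factor matches, the trio runs higher, and the small protein ladders through 90 kDa, infer a pair plus separate oligomers. Experience elsewhere is mixed, so rely on your own gels and confirm binding by co-immunoprecipitation.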